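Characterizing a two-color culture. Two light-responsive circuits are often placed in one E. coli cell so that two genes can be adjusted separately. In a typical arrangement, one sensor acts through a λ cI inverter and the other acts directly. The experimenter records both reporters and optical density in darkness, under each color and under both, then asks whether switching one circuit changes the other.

Begin by writing down the cI level in every condition. It peaks when the inverter's output is off, and it can then suppress a partner lacking any designed cI target. Reporter burden predicts the opposite timing. Holding the partner's light at a permissive setting, divide its background-corrected fluorescence per OD with the inverter output on by that with it off. A quotient above one suggests suppression. Repeat without the inverter, which is implicated if the dependence disappears. Evidence is limited and costly outputs may reverse the direction, so test each pairing.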